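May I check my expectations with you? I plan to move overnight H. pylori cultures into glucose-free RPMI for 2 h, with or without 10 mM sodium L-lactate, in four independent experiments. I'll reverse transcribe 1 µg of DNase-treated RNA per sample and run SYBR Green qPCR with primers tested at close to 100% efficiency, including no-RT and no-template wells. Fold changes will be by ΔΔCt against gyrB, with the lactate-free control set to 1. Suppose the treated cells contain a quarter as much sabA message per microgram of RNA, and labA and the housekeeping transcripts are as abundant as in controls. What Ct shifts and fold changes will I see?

You should see sabA come up about two cycles later in the lactate-treated samples, giving a fold change of 0.25, or fourfold repression. The Ct values for labA and gyrB should stay essentially where they are, so labA will have a fold change of about 1.

At close to 100% efficiency, the product doubles every cycle, so a quarter as much starting template needs two extra doublings to reach threshold. You're putting 1 µg of RNA into every reverse transcription, so the fourfold difference per microgram carries straight through to the cDNA.

The thing that could upset a ΔΔCt calculation is the reference moving, since lactate is a nutrient and could plausibly alter a housekeeping gene in glucose-free medium. But in the case you describe, gyrB is equally abundant in both conditions, so normalising to it simply corrects small differences in input and reverse transcription yield.

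To use made-up numbers, if the control gives Cts of 22 for sabA and 20 for gyrB, its ΔCt is 2. The treated sample would give 24 and 20, for a ΔCt of 4. The ΔΔCt is then +2, and 2 raised to the power of −2 is 0.25. For labA, the ΔCt is the same in both conditions, so its ΔΔCt is 0 and its fold change is 1.

Your four experiments will scatter around those values. As a rough guide, an error of 0.3 cycles either way would put sabA between 0.20 and 0.31, and labA between 0.8 and 1.2. The no-RT and no-template wells should be blank or come up far later than the samples. Run the statistics on the ΔCt values, paired by experiment, and plot the fold changes, where sabA should show a clear 75% drop beside an unchanged labA.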